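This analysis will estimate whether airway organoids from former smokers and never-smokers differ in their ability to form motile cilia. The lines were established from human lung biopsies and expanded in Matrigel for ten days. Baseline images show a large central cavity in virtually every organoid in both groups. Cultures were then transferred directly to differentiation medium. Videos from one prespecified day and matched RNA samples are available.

The beating fraction will be analyzed as an ordinary differentiation outcome. Direct transfer can limit visible beating when organoids are solid, as nasal ones often are, although evidence across laboratories is mixed. These lung cultures were already hollow, so no lumen-opening repeat is needed. The analyst should verify the cavities while scoring.

For each donor, we will divide the number of beating organoids by all organoids imaged. We will report the group difference with a confidence interval, treating donors as the independent units. Increased FOXJ1 and SNTN expression over expansion levels will confirm differentiation.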